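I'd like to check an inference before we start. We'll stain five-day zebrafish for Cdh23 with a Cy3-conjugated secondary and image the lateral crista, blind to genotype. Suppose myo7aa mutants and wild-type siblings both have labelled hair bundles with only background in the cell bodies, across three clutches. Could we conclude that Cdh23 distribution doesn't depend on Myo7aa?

Part of that agreement would be between two blanks. When a method reads zero in the normal animal, it has no room to read lower in the mutant. This is a particular risk with transported proteins, which are often scarce along the route and can still build up at the end when transport is poor.

Your bundles would show that some Cdh23 arrives without functional Myo7aa. Your cell bodies would say nothing about a loss, however many clutches agreed. Calling the distribution normal would overlook the main phenotype, because wild-type cell bodies hold a pool that is greatly depleted in the mutant.

That pool can be invisible with a conjugated secondary, and enzymatic amplification brings it out. Keep Cy3 for the bundles, and give a second set biotinylated secondary at 1:250 overnight, avidin-biotin-peroxidase complex for 25 minutes, and fluorescent tyramide at 1:50 for about 20 minutes, washing between them. Adjust the primary dilution and development until wild-type cell bodies stand clear of background without the reaction plateauing. Confirm that the signal drops in Cdh23-deficient larvae and when the primary is omitted. Then develop both genotypes alike, and describe the difference in relative terms, since tyramide isn't linear.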